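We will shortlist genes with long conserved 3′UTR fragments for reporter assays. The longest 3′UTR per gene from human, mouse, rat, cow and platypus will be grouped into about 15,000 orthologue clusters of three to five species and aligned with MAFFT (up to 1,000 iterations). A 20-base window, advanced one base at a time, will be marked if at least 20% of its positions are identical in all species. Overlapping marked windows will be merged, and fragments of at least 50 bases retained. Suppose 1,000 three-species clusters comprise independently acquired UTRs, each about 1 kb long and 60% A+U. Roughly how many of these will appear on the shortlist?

The threshold has to be compared with what unrelated sequences achieve. At 60% A+U, three independent bases match with probability 2(0.3³) + 2(0.2³), or 0.07. A 20-base window then averages 1.4 identical positions and reaches the required four about 5% of the time. That seems selective, but each kilobase offers nearly 1,000 windows, and marked windows merge whenever they overlap.

That baseline also describes unaligned sequences, whereas the scored sequences have passed through MAFFT, which places gaps to maximise similarity whether or not homology exists. Three-way identity will plausibly rise to roughly 15–25%, around the threshold itself, with matches concentrated in patches. This inflation does not cancel, because no equally aligned null is subtracted. Nor is the cutoff equivalent across clusters, since chance agreement is much easier among three species than five.

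The length filter offers little protection. Three marked windows starting 15 bases apart already span 50 bases. Rejecting a cluster would require no such chain anywhere in a kilobase, which is improbable when a third or more of windows may qualify.

Nearly all 1,000 clusters should therefore be shortlisted, typically with several spurious fragments each. Before choosing reporters, the identity threshold should be raised substantially and calibrated separately for each species combination, using dinucleotide-shuffled UTRs passed through the same alignment and merging steps.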